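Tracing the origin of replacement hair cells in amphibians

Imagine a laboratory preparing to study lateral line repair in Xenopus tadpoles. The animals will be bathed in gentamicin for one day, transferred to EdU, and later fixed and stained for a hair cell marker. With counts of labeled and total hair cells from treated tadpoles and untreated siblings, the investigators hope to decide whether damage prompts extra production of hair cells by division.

The labeling period should be chosen by a preliminary test. It is tempting to assume that recovery is the only time worth labeling, but in the larval zebrafish lateral line, EdU supplied after a day of gentamicin can miss the regenerative rise in labeled hair cells while the cells themselves regrow. This has not been established for tadpoles, and the following comparison shows whether it matters for them.

1. Form four groups of wild-type siblings at the same stage. Two receive gentamicin for 24 hours and two remain untreated. Use drug and EdU concentrations suited to the species, and allow about ten animals per group at each fixation.
2. Give one treated and one untreated group EdU during the 24 hours of exposure.
3. Wash all groups three times, and fix a sample from each for baseline hair cell counts.
4. Give the other two groups EdU for 24 hours beginning at washout.
5. Hold every group in plain medium for 48 hours after its EdU ends, then fix. The two schedules finish a day apart, which is one reason each needs its own control.
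6. Detect EdU by click chemistry and stain hair cells and nuclei. Count labeled and total hair cells in a consistent set of neuromasts, expressing each as the animal's average per neuromast.
7. Calculate regrowth as the total after recovery minus the group's mean at washout. This prevents a flat EdU result from being mistaken for failed regeneration.

The deciding quantity is the excess of labeled hair cells in treated animals over their matched controls. An excess in only one window selects that window. An excess in both calls for labeling across both. With no excess in either, confirm that the drug killed hair cells, that they grew back and that EdU was detectable.

A laboratory unable to run the full comparison should try EdU together with gentamicin first, retain the 48-hour chase, and present the counts as hair cells descended from precursors labeled during exposure.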